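Dear student,

Lineage recordings are meant to reveal how fast a cell population grew. If you lock in a roughly clustered family tree and re-estimate its dates, growth can come out far too fast, probably because wrongly placed cells squeeze divisions towards the start.

Likewise, a voltage dye is calibrated against voltages calculated from how readily ions cross the membrane. Borrow excessive values for sodium and chloride, and the voltage span contracts, making the dye look overly responsive. In both cases, the estimate bends to accommodate an assumption.

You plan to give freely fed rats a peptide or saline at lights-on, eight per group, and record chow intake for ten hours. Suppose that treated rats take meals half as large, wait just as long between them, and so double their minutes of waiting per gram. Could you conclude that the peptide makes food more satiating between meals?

You too have locked something in, so your one free number must accommodate any error. Your counterpart to the tree and the permeabilities is a rat that starts every meal empty and has no baseline wait. Even if waiting were wholly unrelated to food, halving meals would double your score. You could be mistaking earlier meal termination for stronger satiety.

Ask instead how the interval depends on fullness when the meal ends. Reconstruct that from all meals, including pretreatment ones, letting contents x empty at k√x with the same k in both groups. Regress interval on fullness, treatment and their interaction, with a random intercept per rat. Compare the slopes and the waits at equal fullness. If the treated slope is steeper, measure emptying separately, since a slower gut can imitate greater sensitivity.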